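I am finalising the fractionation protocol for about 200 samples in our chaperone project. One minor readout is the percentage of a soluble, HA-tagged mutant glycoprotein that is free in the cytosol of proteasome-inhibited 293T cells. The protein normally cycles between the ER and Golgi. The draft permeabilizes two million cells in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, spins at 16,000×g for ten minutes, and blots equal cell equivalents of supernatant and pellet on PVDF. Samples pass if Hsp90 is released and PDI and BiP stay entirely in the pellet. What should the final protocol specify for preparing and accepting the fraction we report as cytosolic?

The blot records HA signal that fails to sediment at 16,000×g, whereas the claim concerns protein that was outside any membrane in the living cell. The acceptance markers have to connect those quantities, and they only partly do so. Hsp90 release shows that the plasma membrane opened, and retention of PDI and BiP shows that the bulk ER stayed sealed and pelleted. Neither accounts for the rest of this protein's itinerary.

A cycling protein also occupies transport vesicles, the intermediate compartment and the Golgi. Small carriers can escape permeabilized cells, and ten minutes at 16,000×g will not reliably sediment them. PDI and BiP are so concentrated in the ER proper that the supernatant could look clean while containing enclosed cargo. If the true cytosolic pool is a few percent, modest contamination could rival it, and chaperone manipulations that alter trafficking would masquerade as changes in retrotranslocation.

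Leakage is a separate weakness. Digitonin acts on cholesterol, of which Golgi membranes contain more than the ER, so an intact ER does not certify an intact Golgi. The low dose makes this the lesser risk, but no spin removes leaked protein. Detecting it takes a soluble luminal marker, since GM130 would pellet even with perforated cisternae.

The remaining details are sound. Inadequate permeabilization would show up as poor Hsp90 release, equal cell equivalents give the right denominator, and PVDF is suitable. Proteasome inhibition may produce cytosolic aggregates, but these properly fall outside a measurement of free protein.

Keep the digitonin step, but clear the supernatant at 100,000×g for one hour at 4°C and report only that supernatant as cytosolic, combining both pellets for the remainder. Retain your acceptance criteria and also require that a soluble Golgi luminal protein, such as Cab45, stays in the pellet. Contamination is an unproven risk, but I am confident that the draft could not exclude it.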